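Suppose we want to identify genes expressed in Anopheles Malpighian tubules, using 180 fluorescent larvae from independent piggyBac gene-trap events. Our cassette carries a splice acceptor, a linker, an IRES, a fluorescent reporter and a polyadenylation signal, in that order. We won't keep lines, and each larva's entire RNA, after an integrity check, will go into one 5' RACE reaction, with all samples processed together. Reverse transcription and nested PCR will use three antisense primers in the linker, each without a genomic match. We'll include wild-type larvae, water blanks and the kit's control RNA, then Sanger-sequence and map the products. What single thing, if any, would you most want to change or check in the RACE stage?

Your RACE will yield a product only if the fusion transcript contains the linker and all three primers work on it. Their placement is sensible, because reverse transcription runs from the linker into the trapped exons without having to cross the structured IRES. Priming on unrelated transcripts is a modest concern given the nesting and lack of genomic matches, and your wild-type larvae and water blanks should expose background or contamination. Products from genomic DNA or unspliced RNA will be recognizable because their sequence continues through the splice acceptor into the vector.

An empty lane is harder to deal with. Your integrity check largely excludes degraded RNA, and the kit control tests the enzymes, but it does so with its own template and primers. Nothing you describe shows that your linker primers can recover a fusion transcript, especially one made in the tubules and diluted in whole-larva RNA. If just one primer performed poorly, every control could look perfect while most samples failed.

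Nor does fluorescence guarantee that the primer sites are present. If mosquito cells favored a cryptic acceptor within or just beyond the linker, splicing could remove those sites while the IRES still drove the reporter. I have no particular reason to think that likely, but like a poor primer it would affect the whole collection. With all the RNA used at once and no lines kept, you would find out only after losing all 180 events.

The risk worth acting on is therefore a shared failure of the untested linker assay. Before committing the collection, take a few additional larvae with fluorescent tubules, or a few of the 180 if necessary, through the exact protocol while the rest stay frozen. Proceed once sequencing shows mosquito exons joined correctly to the linker.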